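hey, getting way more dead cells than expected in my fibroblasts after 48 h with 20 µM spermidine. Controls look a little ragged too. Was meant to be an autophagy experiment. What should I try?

My best bet is serum amine oxidase. If your medium contains FBS, this enzyme converts spermidine into hydrogen peroxide and toxic aldehydes, and 20 µM can be enough to kill cells. The ragged controls suggest a second, milder problem.

1. Block the oxidation with 1 mM aminoguanidine, added before the spermidine. Include it in controls too, since it can have effects of its own. Heat-inactivating the serum isn't a reliable fix.
2. Check the culture itself. Use low-passage cells at 50 to 70% confluence with fresh medium, and test for mycoplasma. If you reduced the serum, restore it, since starvation also induces autophagy.
3. Check the stock. Spermidine oxidizes in storage and the free base is alkaline, so make fresh, neutralized aliquots or use the trihydrochloride.

To tell these apart, run one plate with 0, 5 and 20 µM spermidine, with and without aminoguanidine, and score viability at 24 and 48 hours. Rescue points to serum oxidation, while poor untreated wells point to the culture. If death persists, lower the dose or try human serum, which has much less of this activity.

For autophagy, measure LC3-II at 6 to 24 hours, with and without 100 nM bafilomycin A1 for the last two hours only. If your controls had bafilomycin or chloroquine for the full 48 hours, that could explain their appearance.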